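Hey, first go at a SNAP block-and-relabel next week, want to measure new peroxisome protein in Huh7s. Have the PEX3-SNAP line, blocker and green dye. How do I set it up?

You'll block the existing PEX3-SNAP, wash out the blocker, allow time for synthesis, then label the new protein green. Seed the Huh7s on coverslips or glass-bottomed dishes to be about 60 to 70% confluent on the day, and check that both reagents are cell-permeable, since SNAP-Surface versions won't reach peroxisomes.

Assuming you have SNAP-Cell Block, use 10 µM in complete medium for 30 minutes at 37°C. Wash three times with warm medium, then change it again after 30 minutes, because leftover blocker will silence new protein. For a first run, try chases of 0, 4, 8 and 24 hours, counted from the first washes, and stagger the blocks so everything finishes together. Label with about 5 µM green dye for 30 minutes, wash three times, and leave in fresh medium for 30 minutes to let free dye escape. Fix in 4% formaldehyde for 15 minutes.

The zero-hour sample, labelled straight after blocking, is your key control. Also include unblocked cells to show the total pool and dye-treated parental Huh7s for background. A four- or eight-hour chase with 50 µg/ml cycloheximide confirms that recovery needs new synthesis.

Counterstain for PMP70 or PEX14 in far red and use that channel to define peroxisomes, so dim ones still get counted. Image everything at the same settings, chosen so the unblocked sample doesn't saturate. Subtract the zero-hour signal and express recovery relative to unblocked cells, aiming for 30 to 50 cells per condition. Live imaging is better if you want to follow movement, but fixed cells make a time course easier.

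If you can, try just the unblocked, zero-hour and parental samples this week. You want clear puncta in the first and almost nothing in the others. Puncta after blocking call for a longer block or 20 µM blocker, while a haze in the parental cells calls for less dye or a longer washout.

Degradation continues during the warm dye washout, so fast turnover can look like low synthesis. This may not matter for PEX3, but before comparing conditions, fix relabelled cells 0, 30 and 60 minutes after washing, each with a parental control. Keep the washout if the signal above background is stable, and otherwise use the shortest that clears the haze.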